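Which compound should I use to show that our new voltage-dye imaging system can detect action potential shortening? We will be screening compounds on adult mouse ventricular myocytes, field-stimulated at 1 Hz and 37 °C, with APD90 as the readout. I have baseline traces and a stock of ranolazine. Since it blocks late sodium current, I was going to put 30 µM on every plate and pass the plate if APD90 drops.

That rule could reject good plates. Expect 30 µM ranolazine to lengthen mouse APD90. It does inhibit late sodium current, but presumably hits other currents too, even in cells with almost no IKr. Try 10 µM eleclazine, which is more selective and shortens APD90 even in healthy myocytes, apparently because their small late current affects repolarization. Support for this is modest, so check it on your system before setting a pass threshold. Measure each cell's percentage change from baseline, run vehicle wells for equally long, and confirm the direction by patch clamp.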